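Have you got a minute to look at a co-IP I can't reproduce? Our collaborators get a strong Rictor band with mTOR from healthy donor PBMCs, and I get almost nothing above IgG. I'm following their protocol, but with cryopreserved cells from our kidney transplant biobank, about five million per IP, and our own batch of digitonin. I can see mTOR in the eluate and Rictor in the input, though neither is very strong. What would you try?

My best bet is too little material. Five million PBMCs may give only 100 to 250 µg of protein, while endogenous mTOR co-IPs usually want 500 to 1,000 µg, which fits your weak input and bait. Ask how much protein your collaborators load, and try 20 to 30 million viable cells in 300 to 500 µL.

Next I'd suspect the digitonin, which varies between batches and precipitates readily. Borrow theirs, or dissolve yours fresh at 95°C and cool it before use. If it stays troublesome, 0.3% CHAPS with 120 mM NaCl is the standard alternative, in the washes too.

The cells could also differ. Dying cells and contaminating granulocytes release proteases, so aim for over 80% viability and use fresh inhibitors. Check the medication records as well, because prolonged sirolimus or everolimus can reduce mTORC2 assembly, and your result could be real in those patients.

Before using more biobank vials, take one healthy donor and compare fresh and cryopreserved cells with each digitonin at 20 million per IP, adding a five million cell sample and an IgG control. That separates amount, detergent and freezing in one experiment. Blot the unbound fractions too, since plenty of leftover mTOR means capture needs improving.

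If patient cell numbers can't stretch, AKT S473 phospho-flow after stimulation gives a functional mTORC2 readout from far fewer cells.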